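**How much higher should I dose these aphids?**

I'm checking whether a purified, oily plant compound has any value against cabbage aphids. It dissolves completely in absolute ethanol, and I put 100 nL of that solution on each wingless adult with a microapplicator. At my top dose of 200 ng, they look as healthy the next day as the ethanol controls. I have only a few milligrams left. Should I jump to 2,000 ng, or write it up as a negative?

Flat results like yours arise either when a compound has little toxicity or when too little gets into the insect. Dissolving it does not ensure delivery. A lipophilic compound in plain solvent can look at least ten times weaker than it does with a trace of nonionic surfactant, which probably helps spreading and uptake on the waxy cuticle.

**Try your present doses with 0.01% Tween-80 before spending material on higher ones or switching solvents.**

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol to make a 1% stock. Bring 100 µL of that to 10 mL with ethanol for your working vehicle.
2. Dissolve the compound in this vehicle. Nanograms divided by nanoliters gives mg/mL, so your top dose needs 2 mg/mL.
3. Make threefold dilutions in the same vehicle, giving about 200, 67, 22, 7.4 and 2.5 ng with constant Tween.
4. Chill the aphids and place 100 nL on each abdomen. Controls get ethanol with Tween. Use about ten aphids per dose in each of three cohorts.
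5. Alongside, repeat those doses in plain ethanol, with a plain ethanol control.
6. Count deaths at 24 hours. Each control should lose fewer than 10%. Correct each series as (T − C)/(1 − C), with T the treated proportion dead and C that of its own control.
7. Fit the dose–response curve, recenter the doses if necessary, and quote the vehicle beside any LD50.

If the compound kills only with Tween, your formulation was the obstacle. If neither series responds, it is time for other adjuvants or solvents, larger doses, a synergist or injection.

The support for this comes mainly from psyllids and very few compounds, and 0.01% is not known to be the best level. Your paired series and controls will show whether it helps and whether your aphids tolerate it.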